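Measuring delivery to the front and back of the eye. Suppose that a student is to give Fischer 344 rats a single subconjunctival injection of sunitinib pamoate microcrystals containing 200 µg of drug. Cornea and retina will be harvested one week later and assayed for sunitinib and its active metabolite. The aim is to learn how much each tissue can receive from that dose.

Keep the whole dose within 5 µL. Crystals with 50% drug loading allow this at 80 mg/mL solids, and they should be suspended just before injection. Although a 100 µL bleb covers more of the eye, it leaves only about one-twentieth of the retinal concentration and one-third of the corneal concentration after a week. The cause is unsettled, but the effect is established for this formulation in albino rats. Other drugs or sampling times call for their own comparison of volumes at equal dose. Here, the student should inject 5 µL.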